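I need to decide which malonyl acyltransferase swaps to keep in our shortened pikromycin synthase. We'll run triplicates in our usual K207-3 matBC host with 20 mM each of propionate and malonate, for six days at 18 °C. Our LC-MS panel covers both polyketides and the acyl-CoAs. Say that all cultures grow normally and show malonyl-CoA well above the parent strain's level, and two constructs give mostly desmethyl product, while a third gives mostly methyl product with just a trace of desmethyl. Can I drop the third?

Yes, you can drop it on those results. A methyl-heavy mixture is poor grounds for rejection when it comes from K207-3 fed only propionate, where a shortage of malonyl-CoA can hide a usable domain. Your cells already import and activate malonate, you are feeding it, and the panel would show that their malonyl-CoA has risen. The third construct would therefore have had a fair test.

Proceed with your normal ranking. Convert the two product signals to concentrations, calculate the molar ratio of desmethyl to methyl product for each flask, and summarise the triplicates. Rank the constructs by desired titre and ratio together, since you want both a useful amount and a mixture you can purify. Put the host and feed beside the figures in your records.

Describe the third construct as performing poorly with that domain at that swap position. You do not need to establish why it performs poorly to make this choice. Set it aside and carry the other two forward.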